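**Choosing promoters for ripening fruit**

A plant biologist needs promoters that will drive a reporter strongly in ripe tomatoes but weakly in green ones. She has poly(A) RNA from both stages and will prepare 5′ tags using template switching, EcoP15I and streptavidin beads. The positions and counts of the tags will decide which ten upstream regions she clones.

Tags arise when reverse transcriptase extends an oligo-dT primer along a transcript and switches onto a second oligo. Biotinylating only that second oligo seems sufficient, yet the bare primer can yield byproducts that consume reads needed for ranking promoters. Both oligos should therefore carry 5′ biotin-TEG, which curbs these products. The extra 3′ fragments captured should not amplify exponentially, provided that the final PCR requires a handle exclusive to the switching oligo. Because the benefit remains unquantified, measure primer-containing reads in raw pilot data before choosing promoters.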